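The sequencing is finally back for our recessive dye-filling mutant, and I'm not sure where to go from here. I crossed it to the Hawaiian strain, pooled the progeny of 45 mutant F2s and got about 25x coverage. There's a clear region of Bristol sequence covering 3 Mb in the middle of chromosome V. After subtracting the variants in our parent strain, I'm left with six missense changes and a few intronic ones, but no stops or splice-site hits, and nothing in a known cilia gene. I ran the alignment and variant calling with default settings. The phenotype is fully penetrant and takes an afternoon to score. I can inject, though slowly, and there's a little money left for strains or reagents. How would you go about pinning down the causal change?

I'd first look for a deletion or insertion in the reads you already have, because default variant calling misses most larger changes. Open the interval in IGV beside the parent and look for coverage gaps, clipped reads and abnormal pairs, then run Delly or Manta. Start with known dye-filling genes in or near it, checking the positions of osm-6, che-11 and che-12. Also inspect filtered calls, poorly covered exons and whether the intronic changes could create splice sites.

Next, spend the money on CGC strains for complementation tests against the known genes there. Cross heterozygous males to each strain, marked so that you can recognise cross progeny, or simply score the male offspring. About half will fail to fill if the mutations are allelic. This works whatever the lesion is.

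If those tests exclude known genes, the missense changes become your best candidates. Rank them by conservation and by expression in ciliated neurons or their glia in CeNGEN, then dye-fill available null alleles. If nothing stands out, genotype Hawaiian recombinants to shrink the interval, starting with your 45 lines if you kept them.

Save injections for the last one or two genes. Rescue with a fosmid or genomic PCR product, scoring two or three lines against their array-negative siblings, then prove the change by recreating or repairing it with CRISPR.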